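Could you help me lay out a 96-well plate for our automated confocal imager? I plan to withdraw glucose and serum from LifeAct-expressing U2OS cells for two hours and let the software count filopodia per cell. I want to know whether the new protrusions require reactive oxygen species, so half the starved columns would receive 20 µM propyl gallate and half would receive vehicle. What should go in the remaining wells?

Change the inhibitor columns first. At 20 µM, propyl gallate raises filopodia number in starved U2OS cells even though their response requires H₂O₂, so your plate would point to the wrong answer.

Fill those columns with starvation medium containing 60 µg/mL catalase, and compare them with starvation alone. Expect much lower counts with the enzyme. Use the remaining wells for starved cells with heat-inactivated catalase, untreated fed cells, and fed cells given 0.2 mM H₂O₂ for two hours, which reproduces the response. Judge dependence on reactive oxygen species from the catalase comparison.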